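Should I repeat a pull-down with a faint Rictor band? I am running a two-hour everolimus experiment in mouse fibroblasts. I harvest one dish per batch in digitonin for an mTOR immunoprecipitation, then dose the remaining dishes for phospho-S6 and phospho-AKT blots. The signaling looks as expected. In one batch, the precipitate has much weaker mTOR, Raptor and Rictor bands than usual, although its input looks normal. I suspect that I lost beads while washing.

Yes, repeat it as an ordinary technical failure. When cells receive everolimus before lysis, Rictor and Raptor recovery can really decline despite steady phospho-AKT, and a faint partner band need not mean a bad precipitation. Your dish was harvested before dosing, so the drug cannot be responsible.

Weak precipitated mTOR with normal input points to poor capture or lost beads. Check the unbound fraction for mTOR, confirm the antibody and bead amounts, and remove washes carefully. Then quantify each partner against precipitated mTOR as usual.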